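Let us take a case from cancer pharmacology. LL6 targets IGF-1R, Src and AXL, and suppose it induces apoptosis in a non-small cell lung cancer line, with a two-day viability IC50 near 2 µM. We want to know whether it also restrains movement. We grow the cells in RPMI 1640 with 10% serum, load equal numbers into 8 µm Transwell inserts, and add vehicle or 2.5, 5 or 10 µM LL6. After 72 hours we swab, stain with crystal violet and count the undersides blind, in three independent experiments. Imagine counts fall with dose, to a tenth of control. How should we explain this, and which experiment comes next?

Let's imagine we announce that LL6 blocks migration and later prove wrong. Loading was equal, the vehicle behaved, counting was blind and all three experiments agreed. What did those checks miss? None tells us how many cells remained alive during the assay. The underside count depends on survival, division and attachment as well as movement, and swabbing discards the upper cells that could have shown the difference.

How large could that effect be? Our lowest dose already exceeds the two-day viability IC50, our highest is five times it, and we expose the cells for an extra day. With a simple inhibition curve of slope one, we would roughly expect viable populations of 44%, 29% and 17% of control at 48 hours. Another day of apoptosis, while control cells keep dividing, could readily take the last figure to 10%. Potency may shift somewhat on an insert, but cell loss is about the size needed to explain the entire result.

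Src, AXL and IGF-1R do contribute to motility, so a real migration effect is plausible. However, we would see much the same counts if every surviving cell moved normally.

We should therefore say that LL6 reduced the number of cells recovered on the underside, most likely largely through death and reduced proliferation, and that an effect on movement has not been shown. Next we run a short Transwell assay, roughly 8 to 16 hours towards a serum gradient, at perhaps 0.1 to 1 µM. We measure total viable cells and apoptosis in matched, unswabbed inserts under identical conditions, and confirm target inhibition at those doses. If the fraction crossing falls while viable numbers hold steady, we have evidence of restrained movement, which time-lapse tracking of surviving cells can confirm.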